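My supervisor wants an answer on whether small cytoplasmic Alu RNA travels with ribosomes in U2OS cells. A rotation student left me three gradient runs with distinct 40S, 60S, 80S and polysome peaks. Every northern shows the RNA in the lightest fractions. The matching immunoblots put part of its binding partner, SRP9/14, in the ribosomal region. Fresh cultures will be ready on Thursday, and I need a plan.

A pattern like this can arise when an RNA lets go of ribosomes during extraction and sedimentation. Ribosomes are sturdy, so the trace still looks perfect. A roughly 16-hour spin will resolve the light particles and help me check how far RNA and partner have separated.

Thursday's priority is enough cross-linking. Borrowing a mild translation factor recipe could simply reproduce a false negative. I'll center the work on 2% formaldehyde and bracket it with 0, 0.5, 1 and 4%, since I can't assume the dose transfers between lines.

1. I'll pretreat two 80% confluent 15 cm plates per dose with cycloheximide (100 µg/mL, 5 minutes), including it in later solutions.
2. I'll rock them at room temperature for 10 minutes in serum-free medium with methanol-free fixative, quench with 100 mM glycine, and immediately harvest and rinse in cold PBS.
3. I'll suspend the cells in 0.5 mL of buffer (5 mM Tris pH 7.5, 2.5 mM MgCl₂, 1.5 mM KCl, DTT and inhibitors), then bring Triton X-100 and deoxycholate to 0.5% each.
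4. Detergent alone will struggle, so I'll apply a microtip on ice, five times for 10 seconds near 30% output. The fixed polysomes should remain detectable.
5. I'll microcentrifuge cold for 10 minutes, filter at 0.45 µm and sediment through 10–50% sucrose.
6. I'll combine 400 µL portions with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. RNA extraction follows shaking with 0.4 mg proteinase K at 42°C and then 55°C, an hour each. Separate protein samples need 95°C for 15 minutes.

I'll divide Alu signal from 40S onward by the whole gradient's signal and favor higher doses until that ratio levels off or lysis deteriorates. Broad peaks won't make me retreat, as ribosomal protein blots can place them.

Before reporting comigration, I need SRP9/14 tracking the RNA, eIF3 remaining mostly at 40S and an unrelated RNA unaffected. An unfixed aptamer pulldown, controlled with the tag alone, should also recover ribosomal proteins.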